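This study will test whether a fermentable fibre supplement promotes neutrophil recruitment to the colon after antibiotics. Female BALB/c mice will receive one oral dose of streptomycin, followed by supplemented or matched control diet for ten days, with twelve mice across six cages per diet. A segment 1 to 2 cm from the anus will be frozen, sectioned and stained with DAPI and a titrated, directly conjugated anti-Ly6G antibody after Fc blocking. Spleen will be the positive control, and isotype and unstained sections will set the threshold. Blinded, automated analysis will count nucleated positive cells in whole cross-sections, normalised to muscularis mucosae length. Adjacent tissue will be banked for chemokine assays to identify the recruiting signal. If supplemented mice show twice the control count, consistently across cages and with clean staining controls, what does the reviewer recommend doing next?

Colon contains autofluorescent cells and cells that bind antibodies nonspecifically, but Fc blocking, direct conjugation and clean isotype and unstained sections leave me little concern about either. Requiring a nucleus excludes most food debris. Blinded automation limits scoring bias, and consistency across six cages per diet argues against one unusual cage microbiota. I would believe that more cells carry Ly6G, but I would not yet call them neutrophils. Experimental evidence, though still thin, points to something that no reasoning about the controls would yield: absorptive cells lining the distal mouse colon make Ly6G themselves, even in healthy animals, where neutrophils are scarce. Sections taken 1 to 2 cm from the anus are likely to contain many such cells, and an isotype threshold cannot remove real expression. If fibre alters their number during recovery from streptomycin, the total could double with no extra neutrophils. I cannot tell from the total whether that has happened.

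I would next cut more sections from the same blocks and add neutrophil elastase and EpCAM to the Ly6G and DAPI stain. Ly6G running in unbroken lines along the EpCAM-positive surface or crypts would indicate colonocytes. I would recount only cells that have elastase and lack EpCAM, per length of muscularis mucosae, checking a sample for lobed or ring-shaped nuclei.

If the excess proves epithelial, the result gives no support to recruitment. If it holds among independently identified neutrophils, I would then spend the banked tissue on chemokines.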